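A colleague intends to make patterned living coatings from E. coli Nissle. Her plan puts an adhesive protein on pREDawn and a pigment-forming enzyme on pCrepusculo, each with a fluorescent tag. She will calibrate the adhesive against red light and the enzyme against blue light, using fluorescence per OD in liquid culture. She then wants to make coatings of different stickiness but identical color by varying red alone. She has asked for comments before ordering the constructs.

The weak point is the assumption that red leaves the enzyme alone. With YPet on pREDawn and DsRed on pCrepusculo, strain CmpX13 gives less DsRed signal when red is absent. Whether Nissle with these proteins does likewise isn't established, but if it does, her less sticky coatings could also be paler. Calibrating each tag against only its intended color would miss this.

I recommend ordering the adhesive on pREDusk, which lacks an inverter and operates independently of pCrepusculo at moderate blue. That advice holds whether the trouble comes from pREDawn's cI repressor or from the burden of its output, a question still open. She must invert her red settings, since red will now reduce expression, and budget for about a seventh of the peak yield. She should avoid very strong blue, which may trigger the red circuit.

To confirm independence in Nissle, she should read both tags at all combinations of several red and blue levels, from darkness to her highest settings. Approve the pREDusk version with that check, and allow pREDawn only if she needs more adhesive and it passes in triplicate.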